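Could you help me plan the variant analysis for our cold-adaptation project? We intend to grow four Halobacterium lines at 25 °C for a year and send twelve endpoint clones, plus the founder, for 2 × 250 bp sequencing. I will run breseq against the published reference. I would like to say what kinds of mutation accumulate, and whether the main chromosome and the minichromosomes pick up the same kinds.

The usual approach is to accept breseq's categories and count a mobile element only where one is named, but that can turn large insertions into tiny duplications. On both the main chromosome and a minichromosome of Halobacterium, an entry like "(8 bp)1→2" can stand for a whole insertion sequence, a kilobase or longer. What you see is just the target site copied during insertion.

Here is the plan I would follow. Subtract everything present in the founder, then pull out all 1→2 duplications of roughly 8–11 bp, whichever replicon carries them. Label these probable insertions. The share that are real tandem duplications is unknown, so resolve them individually.

For each, amplify across the site using primers in unique flanking DNA and size the product on a 1% agarose gel against the length predicted from the reference. Then purify it for Sanger sequencing. That gives the size and identity of an element of about a kilobase, though one of several kilobases may be only partly resolved.

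Budget one primer pair per flagged locus, and make your comparison between replicons from the corrected assignments.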